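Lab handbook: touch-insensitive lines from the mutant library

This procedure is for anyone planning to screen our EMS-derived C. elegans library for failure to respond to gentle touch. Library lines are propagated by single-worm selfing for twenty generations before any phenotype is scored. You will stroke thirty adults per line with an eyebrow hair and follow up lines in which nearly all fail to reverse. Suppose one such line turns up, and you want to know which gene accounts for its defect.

1. Sequence the line you scored and keep its homozygous variants. That filter misleads when an animal is selected as an F1, because its phenotype can depend on two heterozygous recessive mutations that its descendants need not both retain. Here, scoring begins after twenty generations of selfing. Each generation halves heterozygosity, leaving about a millionth of the starting amount. The worms with the phenotype and the worms being sequenced have the same fixed mutations, and there is no F1 phenotype to explain.

2. Subtract variants present in the unmutagenized parent. Also remove calls shared by many unrelated library lines, since these usually reflect the common background or alignment errors.

3. Rank what remains by predicted effect. Put premature stops, splice-site changes and substitutions at conserved residues first, especially in known touch genes. An EMS line carries many irrelevant changes, and ranking saves injections.

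4. Cross the line to the parental strain, let the offspring self, and collect touch-insensitive F2 animals. Sequence their pooled progeny and look for the region where the line's variants are most enriched. Unlinked mutations assort independently of the defect, so this narrows the list to an interval.

5. Backcross the mutant, following the touch defect. This removes unrelated mutations that could make the worms sluggish and the assay harder to read.

6. Confirm the best candidate in the interval in the ordinary way. For a loss-of-function allele, introduce a wild-type copy and score several independent transgenic lines beside their nontransgenic siblings. Score them blind, because judging a reversal is partly subjective. Expect the correct gene to restore the response in animals carrying the transgene.

7. When mapping and rescue agree, record that gene as the cause of the line's touch defect, freeze the backcrossed strain and move on to the next hit.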